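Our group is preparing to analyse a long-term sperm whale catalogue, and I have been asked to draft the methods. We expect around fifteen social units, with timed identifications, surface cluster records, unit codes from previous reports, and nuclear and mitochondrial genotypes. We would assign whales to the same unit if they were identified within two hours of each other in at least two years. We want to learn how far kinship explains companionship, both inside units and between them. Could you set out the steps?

The main addition you need is a yearly look inside each unit. Your rule never counts time apart and never drops a link, so it can hide a gradual merger or two matrilines that are often seen separately. Both occur in one closely observed, declining Eastern Caribbean population, although their frequency there and elsewhere is not established.

1. Use the rule to draw up provisional units, and preserve the previous codes alongside them.

2. Screen for subsets in every well-observed year. Score a pair as associated on any day they share a surface cluster. Their half-weight index is 2x/(a+b), with x the days associated and a and b the days each was identified. Split each network by eigenvector modularity, reading values above about 0.3 as suggesting subdivision. Mark whales with absolute eigenvector values below 0.1 as uncertain. This is a practical screen, but its benefit when applied to every unit is unproven.

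3. Test for a sighting gap, using subsets drawn from previous codes or another year so that a chance division cannot verify itself. Leave out mother–calf pairs, and compare each year's same-day identification rates within and between subsets. A much lower rate between them is a gap. The subsets may really part company, or you may be photographing portions of one widely spread unit, and this comparison cannot decide which. Where records are too sparse, report cohesion as unknown.

4. Keep the rule's unit if there is no gap. If originally distinct units progress steadily towards near-constant company, it is workable to retain both codes and date their merger. For a lasting or fluctuating gap, begin with one unit and labelled subsets. No agreed threshold separates these cases, so analyse kinship both pooled and split.

5. If you keep merging units separate, remember that a single closely related pair of them can produce most of a weak association between kinship and companionship. Rerun the between-unit test without that pair, and report both results.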